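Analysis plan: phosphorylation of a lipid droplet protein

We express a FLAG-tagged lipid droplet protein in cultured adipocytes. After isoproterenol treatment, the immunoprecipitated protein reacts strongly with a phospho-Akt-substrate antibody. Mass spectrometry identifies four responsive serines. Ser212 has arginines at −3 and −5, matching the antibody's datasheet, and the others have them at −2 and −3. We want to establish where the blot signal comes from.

The natural first move is to make S212A and look for a blank lane. We predict that this mutant will keep the band, possibly weakened, because Akt-substrate antibodies can also bind PKA-type sites lacking the −5 arginine. All four serines are therefore candidates, and motif fit cannot tell us their shares.

After checking peptide coverage for unobserved basic sites, we will blot wild type, each single mutant and combinations up to the quadruple, with and without isoproterenol. Each phospho-signal will be divided by recovered FLAG signal. The retained fraction will be the mutant's treated-minus-untreated value divided by that of wild type.

A combination that lowers induction to background will implicate that set, provided the protein remains functional. Evidence for this cross-recognition is narrow and qualitative, so we will restore serines individually to see which are detected. A surviving S212A band will not be read as evidence that Ser212 is unphosphorylated.

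Mutant-validated site-specific antibodies will confirm the sites on endogenous protein. Kinase assignment will rest on separate PKA and Akt inhibitor experiments, with known substrates as controls.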